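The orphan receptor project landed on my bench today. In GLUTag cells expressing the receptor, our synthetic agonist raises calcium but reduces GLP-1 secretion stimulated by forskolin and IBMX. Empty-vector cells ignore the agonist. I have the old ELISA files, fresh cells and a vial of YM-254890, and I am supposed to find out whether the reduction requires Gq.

The usual move would be to add YM to the existing assay and look for recovery, but YM itself depresses forskolin/IBMX-stimulated secretion in GLUTag cells. It could lift the receptor's brake while imposing its own, and I would see no rescue. Even 100 nM does this, and I should not trust forskolin alone either.

So I will evoke release with 300 nM of the phorbol ester PMA, for two hours in 1 mM glucose. YM leaves that response intact. I will pretreat for 20 minutes at the lowest YM dose that nearly abolishes the agonist's calcium signal.

Both receptor and empty-vector cells need basal, PMA and PMA-plus-agonist wells, with and without YM. My first check is that the PMA-only values match. Then I will work out 100 × (PMA plus agonist / PMA − 1) within each pretreatment. Less inhibition under YM, across independent runs, would implicate Gq.

Inhibition can be modest against PMA. If I cannot detect it, I will try 50 mM KCl, though that option is less established.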